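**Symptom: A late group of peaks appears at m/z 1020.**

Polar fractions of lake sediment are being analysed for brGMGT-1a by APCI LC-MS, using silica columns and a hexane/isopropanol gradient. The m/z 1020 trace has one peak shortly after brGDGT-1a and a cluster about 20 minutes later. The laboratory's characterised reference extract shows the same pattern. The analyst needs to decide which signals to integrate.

Hastily assigning the nearby peak to brGMGT-1a would probably put brGDGT-1b, which shares its formula, into the bridged total. The bridged compound is expected within a minute after brGDGT-1a when the separation is reversed phase, on C18 with methanol/isopropanol. Silica with hexane/isopropanol is normal phase, however, and there a delay of around 20 minutes is ordinary. No change to the method is needed. Match the late cluster to the reference extract, integrate its assigned brGMGT peaks as usual, and report brGDGT-1b separately.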